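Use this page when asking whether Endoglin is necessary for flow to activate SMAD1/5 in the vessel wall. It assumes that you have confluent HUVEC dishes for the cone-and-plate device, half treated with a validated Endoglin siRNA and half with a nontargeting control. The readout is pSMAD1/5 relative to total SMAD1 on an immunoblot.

1. Keep the main dishes in 20% serum without starvation, because serum provides the BMP9/10 that blood would supply.
2. Run static, low-shear and high-shear dishes for 30 minutes and for 24 hours. Both times matter, since knockdown looks neutral at first but later increases pSMAD1/5 under flow.
3. Treat starved, 30-minute runs in 0.2% serum as secondary. Knockdown weakens induction there, where ligand is scarce.
4. Compare siRNAs within each condition, and judge necessity from the rich medium, which better represents blood. Intact vessels still need their own confirmation.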